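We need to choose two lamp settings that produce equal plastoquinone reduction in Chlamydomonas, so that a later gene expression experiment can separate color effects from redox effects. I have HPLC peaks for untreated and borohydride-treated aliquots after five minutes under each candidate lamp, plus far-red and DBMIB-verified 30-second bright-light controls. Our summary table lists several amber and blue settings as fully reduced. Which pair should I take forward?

Most people would pair any two "fully reduced" settings, but those may differ substantially. Five minutes of light can exceed even a DBMIB-verified brief reference, probably by involving stored plastoquinone.

Return to the peaks and calculate F, untreated plastoquinol divided by borohydride-treated plastoquinol. Match lamps on this fraction of total plastoquinone, and report it first. Keep 100 × (F − F_ox)/(F_red − F_ox) as an index that can pass 100%. Recheck the match at your planned exposure time, remembering that equal F does not prove equal thylakoid redox states.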